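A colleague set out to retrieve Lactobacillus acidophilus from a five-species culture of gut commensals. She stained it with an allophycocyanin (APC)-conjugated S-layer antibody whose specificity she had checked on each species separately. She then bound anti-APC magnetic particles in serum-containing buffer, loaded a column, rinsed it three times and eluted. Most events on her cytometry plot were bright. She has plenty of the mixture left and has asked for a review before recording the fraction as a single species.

The plot cannot support that description yet. Testing species separately shows what the antibody binds, but in a mixture, neighbours can cling to the target and follow it through every rinse. The cytometer then scores the whole clump as one bright event.

She should repeat the isolation with a digestion between bead binding and loading. After washing the bead-bound cells in separation buffer at 13,000 × g for 5 minutes, she must draw off all the liquid, as serum inhibits trypsin. The pellet then needs 15 minutes at 37 °C in about 500 µL of 0.25% trypsin-EDTA. This can free the neighbours while leaving the target fluorescent and magnetic. The column is run as before, with the flow-through saved.

Little is known about how other antibodies tolerate this, so half the labelled sample should stay undigested. She should compare both fractions from each half using pure-culture gates, and inspect surface staining microscopically. The aim is fewer unstained eluate events with steady recovery, and lost recovery calls for a shorter digestion. Plating and sequencing should decide what she records.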